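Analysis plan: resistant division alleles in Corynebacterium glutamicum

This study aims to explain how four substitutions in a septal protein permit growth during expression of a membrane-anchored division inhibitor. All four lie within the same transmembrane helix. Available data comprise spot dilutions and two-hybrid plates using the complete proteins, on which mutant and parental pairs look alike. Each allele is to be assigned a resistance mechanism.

The primary outcome will be the proportion of independently marked division rings containing fluorescent inhibitor, comparing native-locus mutants with the parent. Plate colour will not determine assignments, because it can stay unchanged when recruitment is lost. Immunoblots must show intact fusion at comparable levels. We will then repeat the interaction test using only a stable inhibitor segment sufficient for localization, if one exists, with the complete protein alongside. Alleles that lose both ring occupancy and segment binding will be classed as recruitment-impaired. Those retaining recruitment will be examined for activation or tolerance.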